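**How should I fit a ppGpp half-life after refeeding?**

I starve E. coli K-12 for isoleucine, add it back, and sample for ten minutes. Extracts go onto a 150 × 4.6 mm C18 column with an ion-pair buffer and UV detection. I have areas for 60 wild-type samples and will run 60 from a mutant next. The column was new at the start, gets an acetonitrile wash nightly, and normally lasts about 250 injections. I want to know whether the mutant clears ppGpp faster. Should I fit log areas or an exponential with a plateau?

**Best answer**

Fit C(t) = B + A·exp(−kt) to each culture, with half-life ln(2)/k, but check those areas first. After only 30–50 injections, ppGpp can split into a sharp peak overlapping a flat one. Integrating the sharp part loses an unknown amount, and your run order could turn that loss into a strain difference.

The probable cause is divalent metals accumulating and binding phosphates. Acetonitrile removes them poorly, whereas EDTA restores the peak. The evidence is limited, so compare a ppGpp standard before and after this treatment:

1. Confirm that the column tolerates pH 8.
2. Rinse with 20 mL of 5% acetonitrile.
3. **Flush with 20–30 mL of 50 mM EDTA, pH 8.0.**
4. Promptly rinse with 30 mL of 5% acetonitrile, since strong organic solvent precipitates EDTA.
5. Do your organic wash, then reload ion-pair reagent until retention is stable.

Start by repeating this every 20–25 injections. Track the standard's area, width and symmetry every ten, and wash sooner if it deforms. Good ATP and GTP peaks cannot vouch for ppGpp. If EDTA fails to repair the shape, suspect column damage.

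Next, spike extracts at your expected late concentrations. Even a clean column may lose low ppGpp in the baseline and miss pppGpp entirely. In that case, use strong anion exchange (5 µm, 150 × 4.6 mm), run isocratically in 0.36 M ammonium phosphate, pH 3.4, with 2.5% acetonitrile, at 1.5 mL/min and 252 nm. Confirm peaks by spiking every 10–20 runs, and allow about five OD600 units for basal levels.

Harvest by rapid filtration into cold acetic acid. Spike frozen samples before extraction, and divide concentrations by recovery, calculated as (spiked area − unspiked area) / pure standard area. Finally, rerun the wild type interleaved with the mutant, and fit those values.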